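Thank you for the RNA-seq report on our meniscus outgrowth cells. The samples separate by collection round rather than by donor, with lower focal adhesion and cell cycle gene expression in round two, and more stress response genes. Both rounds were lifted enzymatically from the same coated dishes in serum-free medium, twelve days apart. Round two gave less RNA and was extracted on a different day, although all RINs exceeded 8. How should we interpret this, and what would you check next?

Round is confounded with extraction day and time in culture, so these data can't establish the cause, and batch correction can't separate them. Good RINs argue against degradation but don't exclude a batch effect. One good biological candidate, alongside culture age and harvest stress, is that round two grew on a degraded surface. Enzymatic lifting may strip the coating, and serum-free medium does little to replace it. Poorly attached cells would plausibly show reduced adhesion and proliferation programmes, more stress and a lower RNA yield, but this needs testing with your tissue, coating and enzyme.

I'd check the following, in order:

1. Look at images and cell counts from both rounds. Sparse, poorly spread cells in round two, or clumps around the pieces with bare plastic beyond, would support surface loss. Dense cultures would suggest contact inhibition, while large, flat cells would suggest senescence.
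2. Examine which stress genes changed. FOS, JUN, EGR1 and heat shock genes suggest harvest handling, especially if lifting took longer. CDKN1A and CDKN2A with reduced LMNB1 fit senescence. ATF4 targets suggest nutrient or ER stress, which can also accompany poor attachment.
3. Compare library complexity, duplication, mapping and gene body coverage, and see whether the separating component tracks RNA input. Analyse with donor and round in the model, and confirm that each donor shifts in the same direction.
4. Test the surface directly. Divide each donor's pieces by mass between two dishes. After the first harvest, simply refeed one and recoat the other with the pieces in place. For fibronectin, rinse out the enzyme and apply 10 µg/mL in PBS for 30 minutes at 37°C before feeding. Use at least three donors, collect at similar density and extract everything together.
5. Read that out by cell spreading, EdU and qPCR for CCN1, CCN2, MKI67 and your top stress genes before paying for more sequencing.

Rescue on recoated surfaces would implicate the coating, in which case recoat after every collection. If the signature persists, including in pieces moved to a freshly coated dish, culture age or a different emerging population becomes more likely. Meanwhile, use round one for baseline biology and don't treat the rounds as replicates. In future, remove the pieces and lyse the outgrowth directly in the dish to avoid lifting artefacts.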